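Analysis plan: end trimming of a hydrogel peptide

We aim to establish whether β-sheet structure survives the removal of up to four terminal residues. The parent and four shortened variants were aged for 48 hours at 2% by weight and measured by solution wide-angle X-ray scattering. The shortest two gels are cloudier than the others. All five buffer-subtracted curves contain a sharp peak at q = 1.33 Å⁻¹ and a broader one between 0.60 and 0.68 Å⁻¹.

We will start with the conventional assignment of the strand and sheet peaks. Extra caution is needed when the strand reflection is missing or replaced by a peak near 6 Å, because differently packed β-sheets may still be present. Every variant here retains that reflection, so the conventional reading applies.

We will fit both peaks and calculate d = 2π/q, assigning 4.7 Å to neighboring strands and roughly 9–10.5 Å to stacked sheets. We will tabulate the spacings with their uncertainties and report that β-sheet order persists throughout the series.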